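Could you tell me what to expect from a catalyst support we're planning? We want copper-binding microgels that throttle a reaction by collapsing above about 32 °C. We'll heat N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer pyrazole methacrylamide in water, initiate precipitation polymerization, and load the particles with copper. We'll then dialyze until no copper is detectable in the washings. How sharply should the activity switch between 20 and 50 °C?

Leftover free copper would be most people's concern, but your final dialysis takes care of that.

I'd look earlier, at the point where a fast and a slow building block share a pot. It's tempting to assume that they will simply enter the product in turn. But whichever reacts first sets the conditions for the other, and can leave it out altogether.

Your fast partner is the methacrylamide, and the slow one, VCL, supplies the whole thermal response. With a short spacer at 15 mol% in batch, you should expect nearly pure comonomer particles with no VCL shell. The reason is unproven, but pyrazoles so near the backbone probably make the growing chains too hydrophobic for VCL to take part. The spheres will look uniform and may well bind copper, yet they will show little or no collapse. You could end up deciding that collapse can't control your catalyst, without ever having tested the idea.

To get VCL into the support, use a long-spacer pyrazole methacrylate, which is incorporated in line with the feed at 5–15 mol%. If your copper chemistry requires the present ligand, lower its loading, or give VCL and crosslinker about three minutes of polymerization before adding it. Some enrichment will remain after that delay. Before loading any copper, measure composition by proton NMR on a weighed, dialyzed, dried portion in deuterated chloroform, with benzyl benzoate as internal standard. Then compare hydrodynamic sizes at 20 and 50 °C, and take forward only a batch that contains VCL and shrinks.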